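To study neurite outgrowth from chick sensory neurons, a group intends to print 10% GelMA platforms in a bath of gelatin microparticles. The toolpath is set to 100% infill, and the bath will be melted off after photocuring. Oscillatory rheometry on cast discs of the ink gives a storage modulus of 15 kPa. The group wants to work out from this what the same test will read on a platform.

1. Begin with what the instrument senses. A rheometer shears the entire disc and reports G′ = (stress amplitude ÷ strain amplitude) × cos δ, where δ is the phase lag. Stress is calculated as though the whole disc carried load, including any liquid-filled pores.

2. Write the obvious model. If modulus scales with the square of both concentration and solid fraction, then printed G′ ÷ cast G′ = d²(1 − p)², where d is the fraction of concentration retained and p is porosity. Assuming d = 0.7 and p = 0.2 gives about 0.3, or nearly 5 kPa here.

3. Examine its premise. Those mild inputs assume that full infill makes nearly solid gel. Yet infill specifies only nozzle motion. The ink probably engulfs bath particles, whose melting interrupts the network throughout. Dilution and weaker curing may add to the loss.

4. Try swelling as a correction. Define Q as wet mass divided by freeze-dried mass, after a day in culture medium at 37 °C. Concentration is approximately 1/Q, and Q can be expected to roughly double. Squaring predicts a fourfold loss, which is still far too little, because average water content does not describe how well the network is connected.

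5. Introduce an empirical factor instead. Define R = cast G′ ÷ printed G′, so that printed G′ = cast G′ ÷ R. For planning, take R as 15–20. The platforms then come to roughly 0.75–1 kPa, possibly less. This is an order-of-magnitude figure, and it has not been established for other inks or baths.

6. Determine R directly. Measure released prints from about three independent batches beside castings of the same ink, all at 37 °C, 1% strain and 0.1 rad/s, and substitute their ratio. The result describes bulk stiffness, which may differ from what an individual neurite encounters.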